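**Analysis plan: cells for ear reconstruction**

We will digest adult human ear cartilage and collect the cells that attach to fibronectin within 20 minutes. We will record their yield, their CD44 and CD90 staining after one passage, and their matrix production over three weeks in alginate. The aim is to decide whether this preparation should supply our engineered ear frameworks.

The primary result will be glycosaminoglycan per unit DNA in attached cells minus that in the same donor's unsorted cells, averaged across donors with a confidence interval. Good matrix from attached cells alone would not show that selection contributed anything.

This precaution comes from adult human septum, where roughly half the digest attaches and does not detectably outperform unsorted cells in early proliferation or in glycosaminoglycan content in unsupplemented alginate. Ear cartilage need not follow suit, and the technique performs inconsistently across laboratories, so we will test it directly.

Yield will be calculated as attached cells divided by viable cells plated. Comparable yield in BSA-coated wells will suggest nonspecific adhesion.

Markers will be measured in fresh digest and in attached, unattached and unsorted cultures at first passage. Because culture itself raises them in septal cells, positivity will not count as enrichment. Collagen I and II expression and bone, fat and cartilage differentiation will be secondary outcomes for all three populations.

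We will adopt selection only if the primary comparison clearly favors it.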